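A short DNA repeat, placed alone before a reporter gene, may barely respond to a mutant of the gene activator EWS/FLI. Within its natural promoter, the response can be full, possibly because neighbouring factors assist the mutant.

Similarly, some antibodies that neutralise HIV are poorly captured by an isolated subunit of its envelope, and so get undercounted. They may prefer the assembled envelope, or its particular sugars. In both cases, a detached part understates what happens with the whole.

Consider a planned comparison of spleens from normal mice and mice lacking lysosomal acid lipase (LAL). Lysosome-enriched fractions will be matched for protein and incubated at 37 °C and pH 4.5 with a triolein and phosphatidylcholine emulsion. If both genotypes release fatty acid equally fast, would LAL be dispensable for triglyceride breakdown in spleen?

This substrate, too, is offered outside its native setting, and interactions weaken when supporting neighbours are absent. Triolein corresponds to the lone repeat or subunit, and lysosomal lipids to the missing context. For LAL the requirement is established: full activity takes negatively charged phospholipids. Phosphatidylcholine has no net charge, so normal spleen would be underestimated and LAL might be wrongly dismissed.

With phosphatidylcholine alone, knockout liver fractions can retain essentially all of the wild-type rate, perhaps helped by compensating enzymes. Whether spleen hides the deficiency as thoroughly must be checked. Assay the same fractions on the original emulsion and on 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), which should enlarge the difference. Estimate LAL on the latter as the activity removed by its inhibitor Lalistat 2 at 20 µM. Thereafter, use plain phosphatidylcholine only to favour the other acid lipases.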